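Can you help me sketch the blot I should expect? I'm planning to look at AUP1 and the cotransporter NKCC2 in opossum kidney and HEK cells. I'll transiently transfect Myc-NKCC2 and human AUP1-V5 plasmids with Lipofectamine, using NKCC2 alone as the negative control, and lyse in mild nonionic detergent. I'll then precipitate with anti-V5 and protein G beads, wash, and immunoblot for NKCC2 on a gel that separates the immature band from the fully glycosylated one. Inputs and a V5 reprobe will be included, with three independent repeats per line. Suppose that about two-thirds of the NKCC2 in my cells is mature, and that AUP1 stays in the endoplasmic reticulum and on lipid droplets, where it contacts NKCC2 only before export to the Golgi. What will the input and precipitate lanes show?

Your blot will report any NKCC2 that remains on the beads after washing, whether or not it met AUP1 in a living cell. Once detergent mixes the compartments, mature NKCC2 could join AUP1 or be carried along in incompletely dissolved membrane. That would take appreciable new binding in a dilute lysate, or poor clearing, so I would expect a trace at most. The glycoforms provide a useful check, because indiscriminate carryover would resemble the input, with the upper band dominant.

Immature, overexpressed membrane protein can also aggregate and stick to beads, which could mimic a selective interaction. Your NKCC2-only precipitate tests this directly. If there were no association with AUP1, the two precipitate lanes would be similarly blank or faint despite good AUP1 recovery. With a cleared lysate and proper washing, background should be well below a real signal.

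The precipitating antibody can show up too. Its heavy chain, at about 50 kDa, is far below NKCC2 but close to AUP1-V5, so it could confuse the reprobe. A directly conjugated anti-V5 or a light-chain-specific secondary avoids that.

For both cell lines, sketch the inputs with two NKCC2 bands: a broad mature band at roughly 160 kDa carrying about two-thirds of the signal, and a sharper immature band at roughly 120 kDa carrying the rest. Total NKCC2 may be lower with AUP1 if it promotes degradation. In the cotransfected precipitate, draw only the lower, immature band, since NKCC2 acquires its complex glycans in the Golgi after contact with AUP1 has ended. That band may represent just a small fraction of the immature pool. Leave the NKCC2-only precipitate essentially empty. The V5 reprobe should show AUP1 at roughly 45 to 50 kDa in the cotransfected input and precipitate, and in neither control lane.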